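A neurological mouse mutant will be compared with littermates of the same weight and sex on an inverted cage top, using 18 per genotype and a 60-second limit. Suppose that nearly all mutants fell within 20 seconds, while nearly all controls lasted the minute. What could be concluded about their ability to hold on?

Model answer: Heavier animals might fall sooner, but these groups weigh the same.

A subtler concern is that latency ignores how a task is accomplished, so a backup can mask a defect. Deleting one bacterial barrier to incoming DNA, for instance, can switch on another and leave uptake unchanged. Impaired mice can similarly achieve normal times, probably through immobility, hind paw hooking and tail wrapping, which is why equal times call for posture scoring and a thin rod.

Masking, though, requires the backup to preserve performance, and these mutants would be falling early. Any compensation could only have narrowed the gap. The cage top would therefore suffice: report impaired hanging ability, with no need to add the rod.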